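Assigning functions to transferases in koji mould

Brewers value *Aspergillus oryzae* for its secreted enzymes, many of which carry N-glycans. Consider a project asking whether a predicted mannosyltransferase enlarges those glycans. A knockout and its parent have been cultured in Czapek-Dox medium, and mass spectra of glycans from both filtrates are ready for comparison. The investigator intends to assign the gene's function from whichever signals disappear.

Czapek-Dox is a defined medium, and no other was used. Its clean background is little help if the parent never makes the product there. The related *A. fumigatus* displays Och1-dependent glycans in Sabouraud broth, yet resembles its och1 knockout in minimal medium. Koji mould may respond differently, so pilot both strains in several media, including Sabouraud and Czapek-Dox, with a sterile blank for each. Include a constitutively complemented knockout: extra signals confined to it indicate a functional but probably uninduced enzyme. Assign only signals that occur in the parent, are missing from knockout and blank, and return upon complementation.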